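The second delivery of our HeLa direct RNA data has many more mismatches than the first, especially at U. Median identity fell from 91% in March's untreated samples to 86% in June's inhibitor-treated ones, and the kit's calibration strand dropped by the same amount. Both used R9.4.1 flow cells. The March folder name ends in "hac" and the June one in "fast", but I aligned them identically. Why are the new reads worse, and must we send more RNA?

The June reads were almost certainly basecalled with the fast model and the March reads with the high accuracy model, which is what "hac" means. You should not need to send more RNA. The fast model is less accurate and can account for a gap of this size, including extra errors at U, an already troublesome base on R9.4.1. The calibration strand is added during library preparation and never encountered your inhibitor, so its matching drop points to a technical cause.

To confirm, check the model and software version in each run's report or basecalling log. Then ask us to basecall both runs again from the raw FAST5 or POD5 files, using one software version and the same high accuracy model. In Guppy, the configuration is rna_r9.4.1_70bps_hac.cfg. This usually takes hours on a GPU. Include the reads originally classed as failed, since some will now pass, and apply the same quality cutoff and alignment settings to both. Make the request soon, because FASTQ files alone cannot be basecalled again and raw data may not be kept indefinitely.

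Afterward, compare the calibration strands first. Their identities should agree to within about a percentage point. If June remains clearly worse, the next suspect is the flow cell or run conditions, and we should review pore activity, translocation speed and temperature. A poor run would justify a new library, using leftover RNA if available.

If only March's raw files survive, calling those with June's fast model gives a matched, though noisier, comparison. If neither set survives, the existing reads should still support gene counts, but comparing modifications through mismatches would require resequencing.

Even after the fix, treatment remains confounded with run date, so be cautious about small differences. In particular, don't interpret the present U errors as a change in pseudouridine. Confirm any important sites with treated and untreated samples prepared side by side, and specify the basecaller version and model on future orders.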